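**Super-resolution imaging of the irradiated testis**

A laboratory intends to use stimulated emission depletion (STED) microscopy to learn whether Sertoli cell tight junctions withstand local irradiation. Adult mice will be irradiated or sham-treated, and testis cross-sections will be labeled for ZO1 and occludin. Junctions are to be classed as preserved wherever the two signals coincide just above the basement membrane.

Finer resolution sharpens the view within a section, but the junctional network extends beyond that slice. In adult claudin-11-null mice, sections retain basal ZO1–occludin colocalization, while whole-mounted tubules show fragmented ZO1 and the barrier admits even antibody-sized tracers. Whether irradiation produces this discrepancy is unsettled. If it does, the proposed rule would pass damaged junctions.

Begin with a few irradiated animals and age-matched shams. Section one testis from each. From the other, tease out tubules, digest briefly with collagenase, fix, stain for ZO1 and mount them whole. Project confocal stacks of the wall nearest the objective, and score coded images for complete cell outlines or fragments.

Broken outlines in shams call for troubleshooting the preparation. Breaks confined to irradiated whole mounts disqualify cross-sections as evidence of continuity. The first thing to try for excluding handling damage is then a section grazing the wall of undigested tubules.

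When both views are normal, report continuous ZO1. Reserve the word "sealed" for groups in which a tracer, injected between the tubules of separate testes, halts at the junctions.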